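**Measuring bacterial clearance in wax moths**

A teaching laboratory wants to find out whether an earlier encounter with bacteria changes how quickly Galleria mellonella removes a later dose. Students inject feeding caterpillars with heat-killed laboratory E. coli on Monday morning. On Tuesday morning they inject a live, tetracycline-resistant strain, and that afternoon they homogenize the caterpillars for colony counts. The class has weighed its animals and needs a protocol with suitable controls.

The choice of stimulus depends on what happens to the insect between exposure and challenge. When metamorphosis intervenes, killed bacteria can leave the adult unprotected, apparently because they do not persist. Limited evidence from mosquitoes favors live bacteria for such designs, with undegradable beads for comparison. Here the animals are still caterpillars when sampled on the second day. Nothing has to last through pupation, and the conventional killed preparation is appropriate.

1. Wash an overnight culture and resuspend it in sterile PBS. Determine its viable count, hold it at 95°C for 10 minutes, and verify sterility on agar.
2. Distribute caterpillars of similar mass randomly among untreated, PBS-injected and killed-cell groups, with ten or more in each.
3. Deliver 10 µL through a last proleg, using a concentration that a pilot has shown to be well tolerated. Hold all groups at the same temperature.
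4. After 24 hours, inject a sublethal challenge through the opposite proleg. Choose the dose beforehand so that controls still yield countable colonies at sampling.
5. Plate the challenge suspension and calculate the dose as colonies × dilution factor × injected volume ÷ plated volume, using matching units.
6. At a fixed interval, such as four hours, chill, surface-sterilize and homogenize each animal. Plate serial dilutions on tetracycline agar. Process some extra, unchallenged caterpillars to detect resident bacteria that grow on these plates.
7. Perform three independent runs, and compare bacteria per animal among treatments with run as a blocking factor.

Lower counts after killed cells than after PBS indicate improved clearance beyond any effect of wounding. Similar counts can be read in the ordinary way, as no detectable benefit at this dose and interval. A positive result does not establish strict priming, because Monday's response may still be active on Tuesday.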